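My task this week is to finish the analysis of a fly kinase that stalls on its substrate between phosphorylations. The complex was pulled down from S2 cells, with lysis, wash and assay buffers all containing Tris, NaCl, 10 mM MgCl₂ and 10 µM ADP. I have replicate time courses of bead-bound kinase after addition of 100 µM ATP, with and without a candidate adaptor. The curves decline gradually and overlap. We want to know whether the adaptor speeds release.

Overlapping curves would mislead me if nucleotide-free washing had stripped the kinase of ADP, allowing ATP to bypass a regulated exchange step. Here, ADP and magnesium were present from lysis onward, so the complex never met such a wash and needs no separate reloading.

I can analyze this normally. I will divide retained kinase by bead-bound substrate, scale to time zero, and compare fitted release rates and their uncertainties across replicates. If they agree, I will report that the adaptor does not detectably accelerate release under these conditions.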